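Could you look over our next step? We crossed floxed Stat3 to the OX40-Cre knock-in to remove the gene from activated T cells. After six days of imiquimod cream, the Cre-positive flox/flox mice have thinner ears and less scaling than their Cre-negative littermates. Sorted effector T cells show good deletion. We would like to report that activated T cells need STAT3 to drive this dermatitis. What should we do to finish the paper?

OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so treat your mice as combined T cell and keratinocyte knockouts. Either loss could explain the thinner ears, and littermates cannot separate them. Measure Stat3 deletion in sorted keratinocytes. Then transplant Cre-positive flox/flox marrow, or Cre-positive marrow with wild-type Stat3, into irradiated, congenically marked, Cre-negative hosts. Wait eight to twelve weeks, confirm chimerism and apply imiquimod. Also give wild-type marrow to mutant and control hosts. Protection caused by T cells should follow the donor, whereas protection that follows the host implicates skin.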